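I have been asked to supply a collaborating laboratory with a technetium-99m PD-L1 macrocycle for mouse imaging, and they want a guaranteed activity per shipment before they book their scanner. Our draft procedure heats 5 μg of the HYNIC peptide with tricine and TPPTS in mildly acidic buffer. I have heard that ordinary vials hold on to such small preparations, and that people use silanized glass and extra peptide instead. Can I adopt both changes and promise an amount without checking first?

No. Ordinary glass can keep over 80% of the activity at this mass, even with a hydrophilic tracer. The likeliest reason is a small supply of surface sites, which makes those changes a sensible first attempt, though hardly a guarantee. Modest carrier is acceptable, since this tracer's uptake in mouse tumors peaks around 100–300 GBq/μmol.

I will label 5 and 15 μg in both kinds of glass, in duplicate, and count the withdrawn liquid and emptied vials. I will quote a shipment only after dividing decay-corrected withdrawn activity by starting activity.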